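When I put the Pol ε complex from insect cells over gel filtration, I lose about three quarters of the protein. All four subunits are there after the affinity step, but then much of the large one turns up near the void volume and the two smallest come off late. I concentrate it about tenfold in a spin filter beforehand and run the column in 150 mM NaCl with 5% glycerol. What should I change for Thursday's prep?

My best bet is that the spin concentration aggregates the large subunit, which sheds the small pair. On Thursday, skip it and keep everything cold.

- Elute in small fractions and inject the best directly, over several runs if necessary. Alternatively, step elute from a small heparin or Q column with about 500 mM NaCl.
- Low salt may contribute, so run in 25 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP.
- If the void's A260/A280 approaches or exceeds 1, suspect nucleic acid and add Benzonase during lysis.

First inject a little unconcentrated eluate in your old buffer. An intact peak implicates the concentrator; otherwise, try the new buffer. If both fail, use heparin or Q as the final step, pooling fractions containing all four subunits.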